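A poor yield from linking a reactive sugar to an alcohol through phosphate might hastily be blamed on a sluggish alcohol. The culprit can be the solvent, pyridine, which by sheer excess displaces the sugar's activated phosphorus group and takes its place. Bulkier lutidine hinders that attack. More generally, a minor reactivity stops being minor when its owner is abundant.

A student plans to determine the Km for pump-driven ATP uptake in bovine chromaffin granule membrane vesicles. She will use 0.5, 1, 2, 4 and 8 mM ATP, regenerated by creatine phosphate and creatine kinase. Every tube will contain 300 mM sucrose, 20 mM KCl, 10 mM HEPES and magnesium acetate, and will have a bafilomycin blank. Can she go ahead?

Like the solvent, her chloride is listed as part of the medium, yet it exceeds her lowest substrate concentration fortyfold. It too affects the outcome, though in its own way: uptake peaks at a chloride level that rises roughly linearly with ATP, for no established reason. Her 20 mM roughly suits the top of the series but inhibits the bottom, making the transporter seem to need more ATP.

She should first titrate chloride from 0 to 100 mM at every ATP concentration, sampling closely below 30 mM and expecting a peak near 5 mM for 1 mM ATP. Monitoring membrane potential is no substitute, because it largely persists as uptake collapses. She should balance with acetate, avoid the inhibitors sulfate, phosphate and phosphoenolpyruvate, and report any fixed-chloride Km as valid only at that concentration.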